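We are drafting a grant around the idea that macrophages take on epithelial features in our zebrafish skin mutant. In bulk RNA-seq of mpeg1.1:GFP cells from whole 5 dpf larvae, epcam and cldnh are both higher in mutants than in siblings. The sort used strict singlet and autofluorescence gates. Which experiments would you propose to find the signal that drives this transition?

First establish which cells contain those transcripts. Both mark metaphocytes, which express mpeg1.1 themselves, as do dendritic-like cells, NK-like cells and neutrophils. All pass your gates, so a larger metaphocyte share could explain the result with macrophages unchanged. See whether prox1a rises too, which would strengthen that suspicion. Then sequence single sorted cells from replicate pools of each genotype, assign identities using several markers, and compare counts summed over macrophages alone. Confirm by in situ hybridization for epcam with mfap4. Propose a transition only if independently identified macrophages show the increase.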